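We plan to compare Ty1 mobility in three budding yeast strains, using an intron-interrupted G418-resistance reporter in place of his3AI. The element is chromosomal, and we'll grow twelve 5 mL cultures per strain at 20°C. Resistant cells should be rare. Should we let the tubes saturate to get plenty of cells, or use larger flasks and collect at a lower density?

Your first option buys cells with extra generations. If the cells being counted carry any disadvantage, those generations dilute them. Something similar happens with certain yeast CRISPR plasmids, where the biggest colonies tend to be poorly edited, probably because they have shed the burdensome editing machinery. Your unmarked cells could gain ground likewise, lowering the rates, perhaps unequally between strains.

With his3AI, the marked fraction drops as cells regrow, probably through a cost of Ty1 activity, and early stationary cultures can read about sixfold below mid-exponential ones. I can only suspect this for your reporter, so test one strain at both stages.

Choose the flasks. Take every strain from 5,000 to about 10⁷ cells/mL, confirm that growth is still exponential, and plate without any further expansion.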